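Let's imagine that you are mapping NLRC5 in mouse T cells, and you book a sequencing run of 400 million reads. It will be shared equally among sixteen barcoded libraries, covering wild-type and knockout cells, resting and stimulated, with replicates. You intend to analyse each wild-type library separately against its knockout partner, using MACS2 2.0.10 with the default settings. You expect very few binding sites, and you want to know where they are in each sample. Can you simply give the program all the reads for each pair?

Reads from a pooled run come off the instrument together and are then sorted by barcode into separate libraries. The peak caller sees only the pair you hand it. So divide 400 million by sixteen, and you have 25 million reads per ChIP, with about the same in its control.

Why do I make you do that arithmetic? When a single NLRC5 library exceeds 300 million reads and its control is much shallower, this version of MACS2 finds only about half the peaks it finds in random subsets of 30 million. There you would call five subsets beside the full library and confirm whatever the full call missed. Perhaps the imbalance does the damage, or perhaps the depth itself does. Our samples are neither lopsided nor very deep, and whole NLRC5 libraries in the low tens of millions work well at the defaults.

So yes, use every read in each pair, at q = 0.05. Don't be alarmed by a short list. Check the tracks at likely targets, compare your biological replicates, and carry on without subsampling.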